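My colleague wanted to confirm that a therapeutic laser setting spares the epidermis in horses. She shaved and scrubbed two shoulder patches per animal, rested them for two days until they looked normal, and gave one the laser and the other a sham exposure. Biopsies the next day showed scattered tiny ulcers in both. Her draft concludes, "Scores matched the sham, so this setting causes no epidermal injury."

Resting the skin and comparing against a sham is customary, but it assumes that the sham has healed. Horse skin can remain microscopically ulcerated and inflamed days after shaving and scrubbing, and that damage could hide a laser injury. She should withdraw the safety claim. For the repeat, she should clip gently, shave only at sampling, and add prepared-only and untouched biopsies. Because this alternative is unvalidated, a pilot should first show intact control epidermis. Only ulceration above the preparation background should count against the laser.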